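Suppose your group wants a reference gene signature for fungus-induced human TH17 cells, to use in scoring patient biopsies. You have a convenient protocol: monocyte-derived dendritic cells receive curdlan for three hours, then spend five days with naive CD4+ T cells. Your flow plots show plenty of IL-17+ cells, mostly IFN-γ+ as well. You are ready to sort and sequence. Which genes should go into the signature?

Hold off on choosing genes, because your signature will inherit your priming time. Dectin-1 first induces IFN-β, which induces integrin β8. Only many hours later do αvβ8 and MMP14 release active TGF-β, which holds IFN-γ down. Your T cells began differentiating before then, and five days together will not undo it. Deeper sequencing would only describe those same cells more precisely.

So split each donor's dendritic cells, and prime them for either three or forty-eight hours. Include a three-hour culture that receives 20 ng/ml active TGF-β1 along with the T cells. Then ask what proportion of IL-17+ cells make IFN-γ. If timing is responsible, expect a clear majority to shrink to around a fifth under either treatment.

Now sort IL-17+ cells from each condition. Compare IL10, MAF and PTGDS, the non-pathogenic markers, against IFNG, TBX21, IL1R1 and CXCL3. Build your reference from cultures where reporter cells confirm active TGF-β at T cell addition, and label it with its priming time. Remember that this mechanism rests on few donors, and that markers cannot prove pathogenicity in patients.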